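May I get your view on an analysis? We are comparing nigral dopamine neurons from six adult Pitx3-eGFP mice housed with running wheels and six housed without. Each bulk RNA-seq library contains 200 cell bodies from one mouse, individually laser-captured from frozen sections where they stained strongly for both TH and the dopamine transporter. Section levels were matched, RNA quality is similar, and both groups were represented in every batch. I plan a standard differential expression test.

Your standard test is appropriate. Pitx3-eGFP pools become misleading when adult tissue is dissociated and cells are chosen by GFP alone. The reporter also marks transporter-low neurons, about half of them non-dopaminergic, and isolation can raise that group from a small minority to most of the sample. Such pools need another identity marker and a comparison with intact tissue.

Your cells were picked directly from sections by TH and transporter staining. Their identity is already established, and none had to survive dissociation, so you need no extra reporter or recovery calculation.

Build a gene count matrix with one column per mouse. Inspect library complexity and a principal component plot, filter out genes with very few reads, and fit batch and wheel access in DESeq2 or edgeR. Treat animals as the replicates, accounting for shared cages if there were any. Report fold changes with false discovery rates, and describe the findings as applying to the cell bodies of nigral neurons rich in TH and transporter.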